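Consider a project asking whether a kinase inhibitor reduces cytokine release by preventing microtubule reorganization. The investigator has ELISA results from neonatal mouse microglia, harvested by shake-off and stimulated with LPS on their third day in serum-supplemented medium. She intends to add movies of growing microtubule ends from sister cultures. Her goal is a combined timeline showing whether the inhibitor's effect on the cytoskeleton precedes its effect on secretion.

A shared timeline requires cells of matching age and baseline state. Allowing the customary week for viral expression would break that match, and these cultures need neither that delay nor a specialized capsid. One day after plating, add single-stranded AAV-DJ encoding a CBh-driven plus-tip reporter at 5 × 10^4 genomes per cell. Two days later, expression should be low, homogeneous and trackable, with inflammatory markers unchanged. Because findings differ among laboratories, confirm both comet quality and unchanged inflammatory transcripts in virus-only wells before aligning the movies with the secretion data.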